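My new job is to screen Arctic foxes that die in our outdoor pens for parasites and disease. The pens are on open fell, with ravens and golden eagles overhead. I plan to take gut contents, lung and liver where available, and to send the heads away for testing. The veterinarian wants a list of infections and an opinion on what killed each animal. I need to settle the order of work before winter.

Finding parasites will not tell me that they killed the fox, so I need to look for injury before I divide up the body. A glance at the skull will not do. Some captive Arctic foxes killed by golden eagles have punctures across the back of the neck and shoulders and none in the skull. If I remove the head first, I could cut through those wounds and then blame an incidental infection.

First, I will ask the keepers to bring in bodies at once, since about four hours is enough for most of a fox to be eaten. They should photograph tracks and save camera files.

Second, wearing our usual protective equipment, I will record whether the jaws are closed and then open them, before any swabbing. Some eagle victims have feathers inside even when hardly any body is left. Any feathers will go into a separate labelled bag for identification.

Third, I will inspect the skull, skin the back of the neck and shoulders, and photograph punctures and nearby tissue damage. Such punctures are probably talon wounds from the kill, and they can survive extensive feeding.

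Fourth, I will take my organ samples and send off the head.

Fifth, I will weigh the findings together. I cannot say how accurate this routine is, so the report will state the evidence behind each opinion. Feathers will send me back to the footage, but they cannot decide the matter, as ravens or a feeding eagle might have left them. An empty mouth excludes nothing, and a carcass picked bare can lack talon marks altogether. Severed ribs are said to indicate eagle feeding, which leaves the cause of death open.

I will report infections and cause of death in separate fields, and no head will leave the building until the mouth and neck have been examined.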